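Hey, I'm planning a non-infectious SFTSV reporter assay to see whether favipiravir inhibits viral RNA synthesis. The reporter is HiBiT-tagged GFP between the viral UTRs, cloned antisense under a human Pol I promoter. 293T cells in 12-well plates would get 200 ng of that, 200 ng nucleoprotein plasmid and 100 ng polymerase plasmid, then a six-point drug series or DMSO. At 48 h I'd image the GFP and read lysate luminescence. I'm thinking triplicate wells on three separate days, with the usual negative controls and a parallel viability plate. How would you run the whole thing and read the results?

The antisense orientation is what makes this readable: the Pol I transcript can't be translated into reporter until L and N copy it into mRNA. Cryptic Pol II transcription of the plasmid could make a little reporter anyway, and HiBiT is sensitive enough to see it. But that leak is normally small beside a working minigenome, and your no-L or catalytically dead L control measures it directly, so I'd go ahead as planned.

Transfect at about 70–80% confluence from a master mix, replacing L with empty vector in the negative controls. After 4–6 hours, add favipiravir in threefold steps from 300 to about 1.2 µM, with equal DMSO throughout. Treat the viability plate identically. At 48 hours, image at fixed exposure, lyse in equal volumes, add LgBiT and substrate, and read within the linear range.

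Subtract the no-L mean and express each well as a percentage of that day's DMSO control, which should ideally sit at least tenfold above background. Average the triplicates, fit a four-parameter curve for each day, and report the geometric mean IC50 with n = 3.

I'd expect GFP and luminescence to fall together, with an IC50 very roughly in the micromolar to tens of micromolar range. A dose-dependent drop at concentrations where viability stays above about 80–90% supports inhibition of SFTSV polymerase-driven RNA synthesis.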